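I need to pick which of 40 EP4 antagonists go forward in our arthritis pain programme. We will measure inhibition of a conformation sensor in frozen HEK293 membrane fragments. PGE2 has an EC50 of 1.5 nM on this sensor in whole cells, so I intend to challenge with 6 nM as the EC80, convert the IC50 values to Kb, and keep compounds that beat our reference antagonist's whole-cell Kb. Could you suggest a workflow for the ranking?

Measure the PGE2 EC50 in your fragments first, because both the challenge dose and the conversion depend on it. Breaking cells often weakens binding at prostanoid receptors, despite matched buffer and an unamplified readout. Allow for 15 to 45 nM, a 10- to 30-fold rise. Your 6 nM would then give only about 10 to 30% activation.

1. Run eight half-log concentrations from 0.45 to 1,500 nM in fragments and whole cells together. Inspect raw signals and establish both plateaus before normalizing. Reports of this loss are limited and inconsistent between laboratories, so let these curves decide.

2. Set the challenge concentration A to four times the measured fragment EC50, which gives EC80 for a Hill slope of one.

3. For competitive antagonists at equilibrium, calculate Kb = IC50/(1 + A/EC50), using the fragment EC50.

4. Rank against the reference antagonist measured in those same fragments. Antagonist affinity can also weaken roughly tenfold, so a whole-cell cutoff could discard good compounds.

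5. Confirm the finalists with Schild plots in intact cells, and record the preparation beside every Kb.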